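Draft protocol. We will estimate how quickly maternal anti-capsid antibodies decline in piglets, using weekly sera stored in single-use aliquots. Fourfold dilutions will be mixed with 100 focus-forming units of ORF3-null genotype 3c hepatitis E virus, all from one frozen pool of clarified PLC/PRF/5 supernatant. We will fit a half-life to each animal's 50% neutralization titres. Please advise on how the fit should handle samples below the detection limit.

Comments. Drift between virus batches is the usual concern in a time course, but your single pool removes it.

Before modelling non-detections, consider that the assay measures an agent by its effect on a target whose exposure is unverified. An enclosed target escapes even an abundant agent. In protein purification, lysozyme applied to whole bacteria probably leaves hard-to-reach wall undigested, which is why digestion is better tried after detergent has opened the cells.

Here the piglets' antibodies must reach a capsid inside a membrane. Even strongly positive sera could fall below your limit, so maternal antibody would seem absent or short-lived, and no statistical treatment could recover the curve.

The ORF3 deletion does not spare you this. PLC/PRF/5 cells shed the mutant at close to wild-type RNA levels with an envelope, so it needs the same preparation as wild type:

1. Bring the supernatant to 1% sodium deoxycholate and hold it for 2 hours at 37°C, keeping a mock-treated aliquot.
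2. Spin in a 50 kDa ultrafiltration unit at about 3,300 × g for 10 minutes, and keep the retained virus.
3. Test similarly processed virus-free medium on the cells, adding buffer exchanges if it is toxic.
4. Retitrate by foci, and run known positive and negative sera against both preparations.
5. Assay the piglets against treated virus, and enter any remaining non-detections as censored values, not zeros.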